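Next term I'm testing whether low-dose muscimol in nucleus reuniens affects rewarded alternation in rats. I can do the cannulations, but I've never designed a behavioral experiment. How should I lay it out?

Use a within-subject design, with each rat receiving muscimol and vehicle in counterbalanced order. I'd start with 14 to 16 rats to finish with 10 to 12, because reuniens is easy to miss.

1. Handle for a week, restrict to 85 to 90% of free-feeding weight, and habituate to the baited T-maze for three days.
2. Train on 12 trials daily, each with a forced sample, a 10-second delay and a free choice rewarded in the opposite arm. Balance sample sides, wipe between runs, and continue to 80% on three consecutive days.
3. Implant one guide, angled about 15 degrees to avoid the sagittal sinus. Allow at least a week of recovery on free food, then retrain to criterion.
4. Give a mock infusion and a saline infusion first, so that the novelty doesn't contaminate your first test.
5. Pilot the dose in two or three rats. A reasonable start is 0.1 to 0.25 micrograms per microliter, giving 0.25 microliters over two minutes. Leave the injector for another two, and test 20 to 30 minutes later. Reduce the dose if they slow down or leave rewards.
6. Run vehicle and two doses, twice each, in a Latin square with coded tubes. Leave at least 48 hours between infusions, with a drug-free session to confirm recovery. Six test infusions is about as many as I'd give, to limit tissue damage.
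7. Make percent correct your primary outcome, with the rat as the unit in a repeated-measures analysis. Record latency, omissions and side bias too, to separate memory errors from sluggishness or perseveration.
8. Check placements blind, ideally with fluorescent muscimol, using exclusion rules written beforehand. Misses make useful informal anatomical controls.

If delay dependence matters more to you than dose, use one dose and mix 10- and 60-second delays. That is also a good fallback if the rats stay near ceiling on muscimol.

Even wiped arms look and feel different, which can hide a mild deficit, so consider planning one session at each dose and vehicle with maze rotation. Use a cross maze blocked to form a T, and turn it unpredictably by 90 or 180 degrees between sample and choice, with the rat lifted out. Reset the block, keep the start fixed in the room, and reward by room location. Pretrain this for at least four drug-free sessions. It may add nothing for reuniens, so compare both versions with matched delay and handling.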